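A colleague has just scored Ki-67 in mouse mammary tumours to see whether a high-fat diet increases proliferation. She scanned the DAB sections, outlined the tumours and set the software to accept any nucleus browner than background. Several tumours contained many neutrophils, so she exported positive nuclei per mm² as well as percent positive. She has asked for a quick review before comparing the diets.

Counting every brown nucleus is routine, but neutrophils can stain faintly and nonspecifically, making inflammation look like proliferation. Dividing by area leaves those false positives in place. She should inspect overlays in neutrophil-rich regions. If neutrophils are being counted, she should grade nuclei by intensity, choosing a strong class that excludes them but retains clearly labelled tumour nuclei, and compare diets on strong nuclei per mm². This probably reduces the bias without guaranteeing tumour specificity, so she should also check that her conclusion survives removing the heavily inflamed tumours.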